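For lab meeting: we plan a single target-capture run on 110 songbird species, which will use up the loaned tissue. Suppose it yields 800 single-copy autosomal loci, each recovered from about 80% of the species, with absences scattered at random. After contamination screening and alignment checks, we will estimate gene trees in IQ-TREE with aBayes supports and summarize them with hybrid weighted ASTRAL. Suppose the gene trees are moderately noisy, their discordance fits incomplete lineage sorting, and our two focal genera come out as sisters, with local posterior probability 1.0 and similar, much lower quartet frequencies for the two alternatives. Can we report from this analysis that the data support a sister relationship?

The first place you could lose signal is capture, since each locus misses about a fifth of the species. With random absences, though, any four species occur together at about 41% of loci, or roughly 330 genes per quartet. That is ample, and random gaps should not favour a particular resolution. Capture can also bring in foreign reads or paralogues that pull unrelated taxa together, but your loci are single-copy and screened for contamination, with checked alignments. A few surviving errors would be unlikely to create a large quartet majority.

Turning those alignments into gene trees adds estimation error. Hybrid weighting addresses this by reducing the influence of quartets with weak support or long terminal branches, and aBayes values are a suitable input. They can run high, but moderate noise mostly spreads quartets across all three resolutions, eroding the leading one's margin. Manufacturing that margin would take a bias shared across many loci, and nothing you describe points to one.

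When the gene trees are summarized, incomplete lineage sorting could make the commonest whole gene tree differ from the species tree. ASTRAL avoids that problem by using unrooted quartets, for which the most probable topology under the coalescent matches the species tree. Introgression is a reasonable worry in songbirds, but gene flow with a neighbouring lineage would typically raise one alternative above the other. Yours are similar and both much lower, as lineage sorting predicts. Those frequencies also show that the posterior of 1.0 reflects a substantial margin, beyond simply having many loci.

Finally, using up the tissue limits future sequencing, but the reads remain available, and your claim concerns only what these data support among the sampled species. None of these risks gives you a reason for further analysis. Yes, report that the data strongly support the two genera as sisters, giving the local posterior and the three quartet frequencies as usual.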